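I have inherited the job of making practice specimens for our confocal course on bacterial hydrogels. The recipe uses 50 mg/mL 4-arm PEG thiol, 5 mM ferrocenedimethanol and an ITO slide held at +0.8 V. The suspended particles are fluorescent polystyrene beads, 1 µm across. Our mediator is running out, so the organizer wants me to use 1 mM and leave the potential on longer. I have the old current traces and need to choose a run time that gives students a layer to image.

First I will integrate an old trace, Q = ∫I dt, and run the 1 mM mixture until it reaches that charge. That gives me a sensible starting time.

Is there any reason to distrust this? I would worry if the particles were live bacteria. They probably reduce the oxidized mediator before it can crosslink the thiols, so it shuttles back to the electrode and adds charge without adding gel. With E. coli below roughly 2 mM, a longer run buys very little thickness.

But my particles are polystyrene. They have no metabolism to compete for the oxidant, and bead suspensions can gel even at 0.5 mM. The threshold for live cells has no bearing on these specimens, and I can do as the organizer suggests.

I will label about 0.1% of the PEG in a color distinct from the beads, rinse the first slide and measure its thickness in a confocal stack. If I want a deeper layer, I will add time. Then I will make the rest with the same settings and the same wait after loading.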